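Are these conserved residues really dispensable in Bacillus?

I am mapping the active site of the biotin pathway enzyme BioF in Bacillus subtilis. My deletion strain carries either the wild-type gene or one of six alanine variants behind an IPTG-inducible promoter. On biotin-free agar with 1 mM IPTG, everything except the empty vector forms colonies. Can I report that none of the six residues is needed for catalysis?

Not yet. Cells need only traces of biotin, so a badly damaged enzyme may support growth when overproduced. Restreak on biotin-free agar containing 0.1 U/mL avidin, with and without IPTG, alongside a biotin-supplemented control without avidin. Score without IPTG if the wild type grows well and the vector fails. Otherwise, find the lowest expression that separates those controls. A variant that grows only with extra induction is a strong catalytic candidate. If all grow uninduced, try a weaker promoter. Masking is not established for your enzyme, so check purified candidates for folding and for activity across several dilutions.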